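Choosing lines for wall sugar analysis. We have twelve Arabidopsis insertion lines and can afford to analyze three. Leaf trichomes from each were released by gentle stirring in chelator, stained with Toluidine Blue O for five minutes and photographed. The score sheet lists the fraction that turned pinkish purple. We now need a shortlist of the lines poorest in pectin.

1. Set the ranking aside. Stirred trichomes are mostly pale at five minutes even with pectin present, probably because dye enters undamaged walls slowly. That timing suits vortexed trichomes.
2. Restain fresh aliquots for at least one hour in the dark, so color can develop.
3. Compare 5, 30, 60 and 120 minutes, because an hour is not an established minimum. Rank at one time when every line has leveled off.
4. Shortlist lines that stay weak and also stain weakly with Ruthenium Red. Otherwise, you may pay to analyze merely slow stainers.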